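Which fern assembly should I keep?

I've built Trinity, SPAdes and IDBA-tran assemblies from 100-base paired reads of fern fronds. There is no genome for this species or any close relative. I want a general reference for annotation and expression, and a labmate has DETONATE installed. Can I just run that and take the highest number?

**Best answer:** That would tilt the contest toward Trinity. DETONATE's RSEM-EVAL prizes completeness and, even with its size penalty, puts up with substantial duplication and misassembly. TransRate prizes correctness and low duplication but accepts fragmentation, sometimes reversing the order. Either alone largely preselects your winner.

Run both using identical reads and length cutoffs. People's results differ, so check whether yours agree. Reject assemblies clearly lacking complete BUSCOs or nearly full-length proteins on single contigs. Of the similarly complete remainder, keep the one with the fewest duplicated BUSCOs, and report both scores.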